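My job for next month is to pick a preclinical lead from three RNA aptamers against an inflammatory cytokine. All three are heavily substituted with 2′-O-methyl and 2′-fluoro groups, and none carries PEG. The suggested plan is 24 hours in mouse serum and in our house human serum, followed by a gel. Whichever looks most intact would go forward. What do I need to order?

I need more human sera, above all. A day in mouse serum or mild human serum can conceal a severalfold difference between aptamers, and something that lasts a day there can be half gone within a couple of hours, or even minutes, in reactive serum. I don't know where our house bottle falls.

I'll get three separate human sera, none heat-inactivated, and treat them exactly like ours. I'll also order pegaptanib's oligonucleotide without PEG, to see whether any fast loss is peculiar to my molecules. It comes from a drug injected into the eye, so beating it won't qualify anything for systemic use.

Everything goes in duplicate at 37 °C, with denaturing gel samples at 0 and 15 minutes and 1, 4 and 24 hours. Anything still over half intact gets a lower bound, and I can't rank those.

Should the sera disagree severalfold, my first bet is to keep all four, write up each separately and see whether the order survives. If they agree, the house bottle will do for routine work. I won't name a lead before seeing all four.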